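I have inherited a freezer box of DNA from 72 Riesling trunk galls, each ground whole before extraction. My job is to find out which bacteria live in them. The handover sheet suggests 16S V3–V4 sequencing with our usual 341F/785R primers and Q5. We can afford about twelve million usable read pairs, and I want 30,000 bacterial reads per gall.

Whole galls yield mostly vine DNA, and these primers amplify its chloroplasts and mitochondria, leaving few bacterial reads.

I will align both organelle genes and end the reverse primer on a base conserved in bacteria but different in chloroplast. That can nearly eliminate chloroplast reads without blockers. However, I expect Q5 to proofread the mismatch away, so my first order must specify a phosphorothioate bond between the last two bases. Non-proofreading Taq is my alternative. I won't count on the one unexplained exception to that editing.

I also need a database coverage check, allowing no mismatches in the last five bases. Cyanobacteria should mostly vanish, along with some Chloroflexi, Planctomycetes and Synergistetes.

Because labs get mixed results, I will sequence a few extracts with both primers and count chloroplast, mitochondrial and bacterial reads. Only if chloroplast almost disappears can I provisionally expect 30–90% bacteria, with the rest mainly mitochondrial. With a 1.5-fold pooling margin, capacity would be 12,000,000 × 0.3 / (30,000 × 1.5) = 80 galls. My lowest pilot fraction will replace 0.3.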